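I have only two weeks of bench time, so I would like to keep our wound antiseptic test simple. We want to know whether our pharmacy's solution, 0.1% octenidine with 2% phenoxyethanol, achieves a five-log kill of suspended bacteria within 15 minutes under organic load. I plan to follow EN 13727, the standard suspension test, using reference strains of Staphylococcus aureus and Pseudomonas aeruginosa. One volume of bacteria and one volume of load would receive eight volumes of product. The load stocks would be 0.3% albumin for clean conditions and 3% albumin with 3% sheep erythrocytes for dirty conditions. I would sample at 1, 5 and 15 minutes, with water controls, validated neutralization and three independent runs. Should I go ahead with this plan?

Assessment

Eight volumes of product in ten means the bacteria meet 80% strength, or 0.08% octenidine and 1.6% phenoxyethanol. That dilution is built into EN 13727 and makes the test slightly conservative. The load is diluted tenfold, giving 0.3 g/L albumin for clean conditions and 3 g/L albumin with 3 mL/L erythrocytes for dirty conditions. Those are the correct final values, so the stocks are right.

The treated samples carry antiseptic toward the plates, while the water controls carry none. Octenidine inhibits growth at a few milligrams per liter, and a tenfold dilution of 800 mg/L still leaves 80 mg/L. Killing could therefore continue after sampling and exaggerate the result. But neutralization is being validated, which in this standard includes showing that a small inoculum survives in neutralized product and that the neutralizer is harmless. That covers both active ingredients.

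Albumin and red cell membranes will bind some of the cationic octenidine, leaving less to attack bacteria. That could slow the kill under dirty conditions, but it is exactly the challenge the experiment is meant to pose. Likewise, phenoxyethanol contributes activity that water lacks, which would matter only if the claim concerned octenidine alone. The question here is about the whole solution.

Then I wonder whether the counts can actually show five logs. The standard suspension contains at least 150 million colony-forming units per milliliter, which becomes 15 million in the test mixture. A five-log fall leaves 150 per milliliter, or 15 per milliliter plated after neutralization. That meets the lower counting limit of 14 colonies, so the prescribed inoculum gives enough range. Two organisms, two loads and three times make twelve test samples per run, plus controls, and plates are read within two days. Three runs fit into two weeks.

I am confident that this design will answer the question as asked, about suspended bacteria of these two species under organic load. Go ahead as planned.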